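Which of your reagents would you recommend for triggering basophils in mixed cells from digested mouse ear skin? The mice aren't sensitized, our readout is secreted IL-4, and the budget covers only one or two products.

I'd buy an activating anti-mouse IgE antibody, such as clone RME-1, and recombinant mouse IL-3. Even unsensitized mice carry endogenous IgE on their basophils, so crosslinking works without antigen, and IL-3 substantially boosts IL-4 release. Choose an azide-free, low-endotoxin antibody preparation where available.

Start with 0.5 to 1 million live cells in 200 µL, add IL-3 at 10 ng/mL, and try anti-IgE at 0.1, 1 and 3 µg/mL. Collect supernatants at four to six hours and overnight. Include untreated and IL-3-only wells, since IL-3 induces some IL-4 itself. If you can afford only one product, get the anti-IgE.

Anti-FcεRIα, clone MAR-1, is the better choice for mice lacking IgE, such as Rag knockouts. Anti-CD200R3, clone Ba103 or Ba13, offers a trigger outside the IgE receptor, but Ba13 can fail to release IL-4 in lung digests. That varies between labs and may not apply to skin, so check it against anti-IgE before relying on it. All these antibodies also bind mast cells, so secreted IL-4 alone won't establish its source.

Your biggest obstacle is that untreated ear skin contains very few basophils. Check their numbers by flow before ordering, and expect to pool ears. Run bone marrow alongside as a positive control, and borrow some ionomycin to test whether the digest can make detectable IL-4 at all. If it can't, enrich CD49b-positive cells or, if your design allows, recruit basophils with topical MC903.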